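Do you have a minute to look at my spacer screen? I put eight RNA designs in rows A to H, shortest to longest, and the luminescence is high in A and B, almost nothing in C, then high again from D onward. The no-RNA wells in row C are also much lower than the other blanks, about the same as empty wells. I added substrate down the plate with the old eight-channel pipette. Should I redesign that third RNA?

No, keep that design for now. Row C most likely got little or no substrate from the third channel of the pipette. Its no-RNA wells read like empty wells, and the RNA design can't affect wells that don't contain it.

If you still have the plate, add fresh substrate to rows C and D with a single-channel pipette and reread it, using D as the reference for how the plate has aged.

- If row C and its blanks come up, it was substrate delivery. Repeat the screen with another pipette for numbers you can compare.
- If both stay dark while D glows, row C probably missed the protein mix or lysate, especially if that went through the same pipette. Set it up again from one master mix.
- If the blanks recover but the RNA wells don't rise above them, retest that RNA in another row and check its concentration and integrity on a denaturing gel. Redesign only if intact RNA fails again.

To check the pipette, dispense some dye at the same volume and compare the eight wells. A loose tip, worn O-ring or blocked channel is the usual culprit. On the repeat, put each design's replicates in different rows, so that one bad channel can't pass for a spacer effect.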